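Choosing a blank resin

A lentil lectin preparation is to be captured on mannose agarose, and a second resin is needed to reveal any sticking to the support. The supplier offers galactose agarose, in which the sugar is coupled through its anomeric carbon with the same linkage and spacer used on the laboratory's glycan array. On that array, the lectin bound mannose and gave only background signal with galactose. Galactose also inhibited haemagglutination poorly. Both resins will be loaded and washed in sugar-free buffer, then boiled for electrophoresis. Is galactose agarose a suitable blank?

Most people would take the sugar that was negative on the array and run the two resins side by side. Here that is the right choice.

Negative array and inhibition results can mislead when they are used to call a free sugar inert. A separate pocket that buries the anomeric hydroxyl cannot accept a tethered sugar, and filling it displaces no reporter, so both assays miss it. A soluble control therefore needs a direct binding measurement, such as calorimetry.

In this experiment, however, all the galactose is attached through its anomeric carbon, just as it was on the array. Even if such a pocket existed, the resin could not occupy it. The array tested the relevant form of the sugar, and calorimetry would not change the decision.

Incubate equal amounts of lectin with equal volumes of the two resins, wash them identically, and compare the retained protein on one gel. Treat the galactose lane as background, and describe the result as selectivity for immobilised mannose over immobilised galactose.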